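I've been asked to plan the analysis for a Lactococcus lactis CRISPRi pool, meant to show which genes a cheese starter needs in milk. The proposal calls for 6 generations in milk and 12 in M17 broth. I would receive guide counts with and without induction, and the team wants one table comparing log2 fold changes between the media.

I'll ask for equal generations first. Pooled pneumococcal CRISPRi fold changes don't scale linearly between 7- and 14-generation conditions. I can't assume that of Lactococcus, but if it holds, halving the broth values could produce spurious milk genes.

If the schedule stands, I'll plot broth against milk and halve only if well-counted guides track a straight slope near two. Otherwise, I'll request broth harvests at both durations, handled alike. If those also disagree, I'll rerun matched or try cyclic LOESS to align samples along smooth curves. Hits relying on that alignment will get single-mutant tests.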